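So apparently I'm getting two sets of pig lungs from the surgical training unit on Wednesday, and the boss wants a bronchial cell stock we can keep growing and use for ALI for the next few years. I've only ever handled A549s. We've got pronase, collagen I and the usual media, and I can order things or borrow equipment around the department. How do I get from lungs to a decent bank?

Bank early, and borrow an incubator to grow at 2% O₂ from isolation. After long expansion at ambient oxygen, pig cells can look healthy yet fall apart at ALI. Order Y-27632, DNase, ALI medium and cFAD ingredients (3:1 DMEM:F12, 10% serum, standard supplements) now. You won't need feeders.

Keep the pigs separate. Collect lungs on ice, dissect out bronchi, open them and wash thoroughly with penicillin/streptomycin, gentamicin and amphotericin. Digest overnight at 4 °C in 1 mg/mL pronase with DNase. Add 10% serum, scrape the lining, spin, and leave on plastic for two hours to remove fibroblasts.

Seed unattached cells on collagen in cFAD with 10 µM Y-27632, keeping antimicrobials for five days. At 80% confluence, freeze some and expand the rest once, aiming for 30 vials per pig (500,000 cells each, 10% DMSO, liquid nitrogen).

Test one for mycoplasma and ALI differentiation, at ambient oxygen with Y-27632 still present. Cells differentiate best up to P3 or P4. Late passages vary even with 2% expansion, so periodically bank more and follow pilot inserts for three weeks.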